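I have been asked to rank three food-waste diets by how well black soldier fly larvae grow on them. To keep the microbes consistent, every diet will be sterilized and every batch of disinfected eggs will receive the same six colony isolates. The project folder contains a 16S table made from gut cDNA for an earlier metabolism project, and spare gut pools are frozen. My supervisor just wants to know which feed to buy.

The ranking will only be useful if my six strains support larvae as their own microbes would. Otherwise I might select whichever feed best offsets a damaging inoculum.

Copying the existing table would be quickest, but cDNA reads track ribosomes, and I will be pipetting cells. Ribosome content shifts with species and growth, so the table may overstate its leader, understate the rest or even have the wrong leader. At such ratios, perfectly good isolates could push survival below that of sterile larvae. I will keep that table for questions about activity.

First, then, I will put replicate frozen pools through a bead-beating soil DNA kit and sequence V3–V4. After checking that my isolates cover the dominant genera, I will calculate each share as its mean abundance over the summed means of all six. If this lifts the leader well beyond its range across pools, I need more members.

Plate counts of the colony's normal feed will give me the total dose. I will culture the strains individually, suspend them at matching viable densities in nutrient-free buffer, and combine volumes by share.

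Before comparing diets, I need a pilot with the mixture, the natural community and no bacteria. I will record survival and weight with the container as my replicate, since a good hatch can conceal trouble. Fewer survivors than in the sterile containers would mean my mixture is doing harm. I will also plate survivors' guts, because larvae may retain whatever imbalance I give them. My first adjustment would be less of the dominant strain, with replacements considered afterwards.

I cannot skip that pilot. DNA still counts dead cells and extra gene copies, and support for preferring it is thin and inconsistent across labs. Once the mixture performs like the natural community, I can start on the feeds.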